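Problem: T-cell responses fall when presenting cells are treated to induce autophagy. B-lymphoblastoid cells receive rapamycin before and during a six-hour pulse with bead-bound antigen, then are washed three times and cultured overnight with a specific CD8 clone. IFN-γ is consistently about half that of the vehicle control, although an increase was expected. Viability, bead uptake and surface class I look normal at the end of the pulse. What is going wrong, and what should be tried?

My best bet is general suppression of the assay. Rapamycin can induce autophagy in B-cell lines yet lower IFN-γ after washout, even with peptide that needs no processing. Normal viability, uptake and class I do not exclude this, so plan for a net decrease.

The mechanism is uncertain. Rapamycin is lipophilic, accumulates in cells bound to FKBP12, and may leak out despite three washes. Low nanomolar concentrations are enough to affect T cells. Persistent mTOR inhibition could also make the B cells poorer stimulators overnight, which measurements at the end of the pulse would miss. Alternatively, cross-presentation may really fall, because greater lysosomal activity can destroy antigen before it reaches the class I pathway.

One experiment should separate these:

- Run minimal peptide alongside beads with vehicle and every rapamycin dose. Titrate both to similar, subsaturating responses, since excess peptide can hide suppression. For each antigen, divide IFN-γ with drug by IFN-γ with vehicle, then compare the log ratios directly across experiments. Similar falls suggest general suppression. Attribute to processing only a difference that uptake does not explain.
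- Add rapamycin-treated, washed cells without antigen, or their supernatant, to untreated, peptide-pulsed cells and the clone. Suppression relative to vehicle controls points to carryover. Reduced phospho-S6 in the T cells would support this. Weak peptide responses without bystander suppression suggest poorer stimulation.
- Add 0.1 to 100 nM rapamycin directly to a control coculture to see how sensitive your clone is.

For carryover, fix the presenting cells after the pulse with 0.5 to 1% paraformaldehyde for ten minutes, quench with 0.1 M glycine and wash thoroughly. This also prevents overnight changes in the B cells. Fixation lowers the signal and stops processing, so check that six hours gives enough presentation, and add a chase if needed. If fixation costs too much signal, use the lowest effective rapamycin dose, testing 10 to 100 nM, and a five-hour intracellular IFN-γ assay.

If processing is responsible, compare shorter pulses and several bead doses, then try two hours of starvation as an independent inducer that leaves no drug behind. Starvation can raise responses simply by increasing uptake, so repeat the uptake, class I and peptide controls. Confirm flux by measuring LC3-II with and without bafilomycin in separate wells. A bead-specific decrease that survives these controls and disappears with ATG5 or ATG7 knockdown would suggest that autophagy limits presentation of this antigen. ATG5 knockdown can kill these cells, however, and no change after partial knockdown says little.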